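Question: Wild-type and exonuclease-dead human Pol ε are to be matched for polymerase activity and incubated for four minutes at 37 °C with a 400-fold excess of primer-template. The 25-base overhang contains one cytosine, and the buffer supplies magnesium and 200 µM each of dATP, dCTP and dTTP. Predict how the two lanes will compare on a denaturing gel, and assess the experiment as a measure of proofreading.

Model answer: The design challenges the enzymes at just one type of base. The gap between the lanes will therefore reflect how well errors at that base are removed. Quality control need not be equally effective against all errors, and disabling it changes little for any that it normally overlooks.

The challenge here is C, since dGTP is absent. That C is an exception cannot be deduced, but it is known that wild-type Pol ε can read through it freely, chiefly by inserting A. The mispair may escape editing, though this is not established. I would expect clear full-length bands of similar strength, which could be misread as showing that the exonuclease contributes nothing. Since not all laboratories agree, the prediction needs testing.

To measure proofreading, I would run three further templates alongside, each with a lone A, G or T and its partner nucleotide withheld. I would keep the DNA excess and the 200 µM dNTPs, as the difference can vanish at 5–35 µM. Percent bypass, calculated as 100 × full-length / (full-length + stalled), should then be lower for wild type.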